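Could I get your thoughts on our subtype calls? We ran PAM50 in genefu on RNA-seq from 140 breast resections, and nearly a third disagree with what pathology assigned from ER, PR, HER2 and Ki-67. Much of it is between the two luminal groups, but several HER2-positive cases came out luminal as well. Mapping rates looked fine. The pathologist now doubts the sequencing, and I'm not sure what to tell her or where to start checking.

I'd tell her that this is about the disagreement expected, and it doesn't suggest that either the sequencing or her scoring is wrong. Immunohistochemistry only approximates PAM50. Luminal A and B are divided along a continuum of proliferation, which Ki-67 and the classifier cut differently, and tumours positive for both HER2 and ER are often luminal by expression.

The first thing to check is centring. PAM50 assumes a roughly balanced mix of ER-positive and ER-negative tumours, so median centring a mostly ER-positive series skews the calls. Calculate gene medians from your ER-negative cases plus an equal number of randomly chosen ER-positive ones, subtract them from all samples, and rerun with further standardisation turned off. Confirm too that you used log2 normalised expression and that all 50 genes matched, since CDCA1, KNTC2 and ORC6L are now NUF2, NDC80 and ORC6.

Tumours nearly tied between centroids can flip with that random draw. To steady them, take each gene's mean within each preliminary subtype across all 140, omitting normal-like if scarce. Average those means equally, subtract this from the original log2 values and reclassify. Repeat from about ten draws and flag any that still switch. Steadier calls won't necessarily match pathology better.

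Next, plot ESR1, ERBB2 and MKI67 against her scores. Good agreement should reassure her about the sequencing. Look also at the centroid correlations, because a near tie between luminal A and B is simply a borderline tumour.

Then review any stark mismatches together, such as a HER2-amplified case with low ERBB2. Check the sampled tissue for low tumour content or heterogeneity first, then sample identity. If any remain unexplained, re-extract from the block she stained.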